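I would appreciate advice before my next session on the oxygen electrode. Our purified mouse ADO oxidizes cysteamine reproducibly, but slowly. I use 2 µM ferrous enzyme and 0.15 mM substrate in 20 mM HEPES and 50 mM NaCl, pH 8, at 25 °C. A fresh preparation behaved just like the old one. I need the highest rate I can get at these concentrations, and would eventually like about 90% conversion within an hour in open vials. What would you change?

Change the solvent to 55% glycerol. Your substrate is far below KM, where you can expect about a sevenfold gain over plain buffer despite the viscosity. Glycerol seems to shift cysteamine from thiolate-only binding to productive binding through thiolate and amine. A customary 5% will hardly help, and sucrose, PEG-200 and BSA inhibit.

For each milliliter, use 688 µL of 80% glycerol, 40 µL of 0.5 M HEPES at pH 8 and 50 µL of 1 M NaCl. Water, enzyme and substrate share the remaining 222 µL. Deduct any glycerol arriving with the protein. Mix well, equilibrate with air at 25 °C, add enzyme and start with fresh cysteamine. Gently aerate the vials throughout.

The half-life, 0.693/((kcat/KM)[E]), should be around 11 minutes, putting 90% conversion near 40 minutes if oxygen and enzyme activity hold up.

This rests on limited evidence, so check initial rates at 0, 40 and 55% against enzyme-free controls. Confirm the winner by measuring hypotaurine with glycerol-matched standards, because the electrode also registers uncoupled oxygen uptake.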